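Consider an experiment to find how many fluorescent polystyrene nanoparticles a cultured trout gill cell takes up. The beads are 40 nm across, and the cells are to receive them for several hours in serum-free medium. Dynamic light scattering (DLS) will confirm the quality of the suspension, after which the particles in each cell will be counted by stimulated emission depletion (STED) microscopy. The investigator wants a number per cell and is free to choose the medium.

DLS describes particles in suspension, whereas counting depends on their state at the cell. Silica that appears well dispersed in serum-free medium still covers A549 lung cells in micrometre-sized clumps. Such clumps saturate the STED detector, and reducing the excitation makes single particles disappear. Watershed segmentation cannot recover the count, since merged signals lack the intensity dips it uses as boundaries. With serum in the medium, the same silica gives discrete spots. Polystyrene on gill cells need not follow this pattern, so the procedure includes a direct check.

First, prepare a fresh dispersion in medium containing 10% fetal bovine serum, and a matching one without serum.

Second, choose a modest dose, as concentrated particles can clump even in serum. About 9 × 10¹⁰ particles/mL for 5 hours works for silica and offers a first guess for these beads. Convert that number to mass using the diameter and density of the polystyrene.

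Third, expose gill cells to each dispersion at the dose and time intended for the experiment. Image both sets with identical low-power confocal settings, and look for separate, unsaturated spots. If the cells in serum also carry clumps, try a lower dose and image again to learn whether it helps. Repeat the comparison after any change of cells, material, coating, exposure time or microscope, whatever DLS shows.

Finally, count by STED and express the result as objects per cell, because one spot can contain several beads. State the medium alongside the number. A count obtained in serum does not measure serum-free uptake, and any serum-free sample with clumps should receive only a qualitative confocal description.

For the gill cells, then, plan the exposure in 10% serum, and begin STED counting once the confocal images show discrete spots.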